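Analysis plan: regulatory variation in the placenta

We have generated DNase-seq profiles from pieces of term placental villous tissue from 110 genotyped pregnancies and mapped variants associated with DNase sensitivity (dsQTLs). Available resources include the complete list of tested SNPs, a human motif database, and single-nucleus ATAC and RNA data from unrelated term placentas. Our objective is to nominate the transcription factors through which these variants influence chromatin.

The natural first analysis compares motif disruption in all dsQTLs against controls from all hypersensitive sites. We will retain it for broadly acting factors. However, villi mix trophoblast, stromal, endothelial and immune cells, so variants acting elsewhere will dilute any factor specific to one population.

Our primary analysis will therefore use the single-nucleus ATAC data to define each cell type's open regions, keeping shared regions separate. Within each set, we will compare dsQTLs with tested, non-associated SNPs from that same set. Restricting both groups prevents a cell type's normal motif content from appearing as enrichment.

Delta will be the motif score of the more sensitive allele minus that of the less sensitive allele. We will call disruption at |delta| > 2, vary this cutoff, and run Fisher's exact tests, correcting across all motif and set pairs. Positive summed deltas will indicate opening, and negative sums will indicate closing.

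Because the gain is not well established, we will also run a covariate-matched pooled comparison. Hits will be checked against factor expression and remain provisional pending binding or perturbation data.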